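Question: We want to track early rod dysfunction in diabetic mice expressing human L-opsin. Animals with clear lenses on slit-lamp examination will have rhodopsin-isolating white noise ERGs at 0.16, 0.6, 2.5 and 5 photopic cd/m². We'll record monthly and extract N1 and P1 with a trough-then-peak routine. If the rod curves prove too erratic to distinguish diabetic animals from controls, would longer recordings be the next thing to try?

Best answer: Cataract is the obvious worry in diabetes, but your lens screening covers it. I would look at the use of one scoring rule across very different states of the retina. When a response passes from one polarity to the other, it may almost vanish at the crossing. A feature detector then measures noise in the middle and the wrong component beyond, without reporting a failure.

For you, 2.5 cd/m² could be near that crossing, and 5 cd/m² past it. Small differences in where animals cross would look like large differences in rod health, perhaps burying the effect of diabetes. Longer recordings would leave the labels just as wrong.

In this mouse line, rhodopsin isolation at about 2.5 to 10 cd/m² can give an inverted cone-like impulse response, rising near 15 ms and dipping near 40 ms, nearly as large as with direct L-opsin stimulation. The mechanism is unsettled and findings vary among labs, so check both of your groups.

At every level, record both isolating stimuli twice at the same mean chromaticity, along with a steady background. Correlate the repeats point by point, treating poorly reproducible levels cautiously. Then decide whether each rhodopsin trace matches noise, the dimmest rod response or the negated L-opsin response. Run your peak routine only on levels with the normal rod shape, and report inverted levels outside the rod curves.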